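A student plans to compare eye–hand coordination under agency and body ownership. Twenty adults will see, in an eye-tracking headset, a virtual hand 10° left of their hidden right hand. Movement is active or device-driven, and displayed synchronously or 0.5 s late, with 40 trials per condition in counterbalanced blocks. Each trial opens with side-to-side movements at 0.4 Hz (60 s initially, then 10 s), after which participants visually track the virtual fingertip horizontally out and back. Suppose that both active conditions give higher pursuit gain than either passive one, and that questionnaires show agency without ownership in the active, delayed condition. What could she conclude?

Let's start with where this method comes from. The classic ownership illusion uses a stationary hand and a judgement of position, and it relies on vision recalibrating where the hand feels. Here we have a moving hand and we measure pursuit gain, which is eye velocity divided by target velocity. Does that recalibration leak into our measure?

It might seem to, because induction and tracking share the horizontal axis, and the felt hand could drift towards the virtual one. But removing even the whole 10° offset would change where we expect the fingertip to be, without changing its speed. That might help the first saccade, but should do little for sustained pursuit with saccades removed. Drift would also have to be greater in the active, delayed condition than in the passive, synchronous one. A 0.5 s lag at 0.4 Hz puts vision 72° out of phase, which should weaken recalibration, so we can set this explanation aside.

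We should also ask what active movement supplies. It brings both a feeling of agency and motor commands that let the eyes predict the target, even across a consistent delay. These vary together here, which limits our causal wording without undoing the comparison.

Provided the device reproduces comparable trajectories, she can conclude that better pursuit goes with self-generated movement and agency, and does not require reported ownership. The active, delayed condition is the key evidence. She cannot say that ownership contributes nothing, or that the conscious feeling of agency, as distinct from motor prediction, causes the improvement.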